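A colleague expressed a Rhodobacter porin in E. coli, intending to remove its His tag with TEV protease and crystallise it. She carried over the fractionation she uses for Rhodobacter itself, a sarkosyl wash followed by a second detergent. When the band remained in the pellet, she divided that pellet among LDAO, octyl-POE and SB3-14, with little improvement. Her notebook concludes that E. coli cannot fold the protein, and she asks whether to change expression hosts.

That conclusion is premature, because all her extractions share one pretreatment. Sarkosyl can strand a porin made in E. coli despite working in the native organism. She should apply 1% SB3-14 or 5% Elugent straight to total membranes, alongside sarkosyl-treated controls, and blot matched amounts of washes, extracts and pellets. Better recovery without sarkosyl would implicate the wash. This check matters because the effect is thinly documented and many porins escape it. Before scaling up, she should confirm cleavage in her chosen detergent, as TEV can be inactive in SB3-14.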